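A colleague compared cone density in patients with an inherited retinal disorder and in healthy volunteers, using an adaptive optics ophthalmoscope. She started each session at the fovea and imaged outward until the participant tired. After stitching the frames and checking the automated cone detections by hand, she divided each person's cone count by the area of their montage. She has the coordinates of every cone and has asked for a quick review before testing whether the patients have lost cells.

These figures would make anyone who tired early look richer in cones, because short sessions omit the sparser outer retina. If patients tire sooner, real loss could be hidden despite perfect detection. Totals err the other way, since smaller montages contain fewer cones.

She should put all montages on one retinal scale and orientation, align them on the fovea, and keep only locations imaged in everyone. Cones within that region, divided by its area, give one comparable value per person. Her conclusion will apply to that region only.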